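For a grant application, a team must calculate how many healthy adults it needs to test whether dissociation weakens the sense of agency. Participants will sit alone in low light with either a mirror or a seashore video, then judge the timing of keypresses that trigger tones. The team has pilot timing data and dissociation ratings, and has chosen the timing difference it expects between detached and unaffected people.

Call that difference D and the standard deviation s. For 80% power at two-sided 5% significance, each group needs n ≈ 16s²/D².

However, passive viewing alone in low light can itself detach average and high dissociators. If the video produces a fraction f of the mirror's effect, the gap becomes (1 − f)D, so n grows by 1/(1 − f)². Losing half, a plausible but uncertain amount, quadruples recruitment.

Have controls read a factual article under matched conditions instead. Reading may still raise absorption and its supporting evidence is modest, so pilot it and check that detachment stays flat before fixing n.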